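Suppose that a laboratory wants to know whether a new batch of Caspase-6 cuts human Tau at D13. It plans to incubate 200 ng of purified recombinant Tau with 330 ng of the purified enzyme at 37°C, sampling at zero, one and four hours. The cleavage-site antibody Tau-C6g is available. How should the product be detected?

The natural approach takes antibody binding as evidence of a particular cut. That inference fails when a specimen offers the antibody something else to bind. In paraffin sections, for example, Tau-C6g stains mouse brain that has none of its epitope, so the staining cannot establish cleavage. Brain is better examined by blotting, although a negative remains inconclusive because the antibody can miss cleaved brain-derived Tau.

Neither failure has been explained, but both involve material from brain, and these tubes contain none. They hold two purified proteins, and the expected product is the very form of Tau that the antibody is known to detect.

An ordinary western blot will therefore serve. Separate the three samples by SDS-PAGE and probe with Tau-C6g overnight at 4°C. Read a Tau-sized band that is absent at time zero and appears on incubation as cleavage at D13.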